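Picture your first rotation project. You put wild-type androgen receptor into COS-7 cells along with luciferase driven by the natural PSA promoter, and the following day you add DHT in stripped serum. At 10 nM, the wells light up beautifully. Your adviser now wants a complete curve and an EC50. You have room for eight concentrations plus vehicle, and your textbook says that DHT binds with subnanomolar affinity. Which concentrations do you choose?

Choose 0.1, 1, 2, 3, 5, 10, 30 and 100 nM, and leave the slope free when you fit. Center your doses on the binding constant and you may spend most of the plate measuring baseline. You see, the promoter helps decide how much hormone is enough. PSA can be nearly silent at 1 nM and then shoot up by 10, while a simple tandem-element reporter is already working well at 1. Not every laboratory finds this, so run the two side by side and check your own cells.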